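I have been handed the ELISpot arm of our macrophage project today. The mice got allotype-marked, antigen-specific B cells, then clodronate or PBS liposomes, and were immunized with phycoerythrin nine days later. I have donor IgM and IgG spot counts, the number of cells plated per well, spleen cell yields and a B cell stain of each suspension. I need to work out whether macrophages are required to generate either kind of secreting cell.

Ordinarily I would calculate spots per spleen, but clodronate can cause lasting, general B cell loss that would masquerade as poor priming of both isotypes. Labs differ on this and evidence is slim, so I will check B cell totals and graph them separately.

If they dropped, my readout for each isotype becomes donor spots ÷ (cells plated × that spleen's B cell fraction). I also need unimmunized recipients of both treatments to confirm that donor frequencies match. Should donor numbers hold steady while host cells disappear, I will keep spots per spleen.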